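Anyone monitoring photosynthesis might suppose that a decline in chilled plants is caused by the chill. But the bright pulses used to take readings can themselves inhibit Arabidopsis in cold, strong light when given more than once an hour. Possibly the cold leaves the plant unable to cope with each surge.

A yeast geneticist might equally trust a dose of EdU, a label for new DNA, that works in normal cells. In a mutant defective in packaging DNA, that dose can severely hinder replication, for reasons still unknown. Both investigators risk blaming the condition under study for harm that arises when it is combined with the measurement.

Exercise.

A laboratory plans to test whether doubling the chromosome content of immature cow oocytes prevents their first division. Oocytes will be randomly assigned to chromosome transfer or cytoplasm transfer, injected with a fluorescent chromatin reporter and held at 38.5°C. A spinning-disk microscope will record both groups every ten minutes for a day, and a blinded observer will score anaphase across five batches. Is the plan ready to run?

Solution.

No cell in this design escapes repeated measurement. Subtracting a control removes the cost of measurement only when that cost is the same on both sides, which neither randomization nor blinding ensures.

Map the added chromosomes onto the cold or the mutation, and the recording onto the pulses or the EdU. There is modest evidence that chromosome transfer leaves immature mouse oocytes less able to withstand imaging. If cow oocytes behave similarly, the laboratory will overestimate the defect or report one that exists only on the microscope. The hourly interval used for plants supplies no safe limit here.

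The plan needs two more groups, because identical recording cannot expose unequal sensitivity. From every batch, keep some oocytes of each kind unimaged, with matching injection, fusion and medium. Score all four groups together for polar bodies, and use spreads to verify that chromosomes separated. Poor maturation in recorded controls would suggest stress, but good maturation would not excuse skipping the check. Attribute an arrest to doubling itself only to the extent that unimaged recipients trail unimaged controls.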